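A 0.22 µm membrane can pass roughly a tenth of the bacteria in coastal seawater. I note that these escapees are the small, slender ones, so a survey of the filter gives a lopsided picture of the community.

My other reading concerns worm extracts made without detergent. Even a slow spin pellets membrane-bound protein, and the share can vary with genotype, so relocation masquerades as depletion. Both procedures report only the fraction that they favour.

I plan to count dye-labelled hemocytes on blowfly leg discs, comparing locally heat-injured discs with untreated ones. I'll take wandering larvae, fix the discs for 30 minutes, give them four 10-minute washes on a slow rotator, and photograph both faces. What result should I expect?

My rotator will favour well-attached cells, as the membrane favours big ones. Both counts should fall below the true totals and, as with the worm genotypes, the losses may be unequal. I'd be wrong to read them as everything present in the larva.

The biochemist escapes this by using uncleared extract, but I may want the inequality. On Drosophila discs, recruited cells outlast casual ones, probably by adhering more tightly. Without washing, erratic background can swamp the difference, and with rough washing little remains. So if injury recruits, I tentatively expect a few cells on controls and more on injured discs.

The Drosophila reports are mixed, and blowflies may behave differently. I'll plot counts across zero to five gentle washes for both groups, with a known recruiter if I can get one. I'll keep four washes only if controls have become low and steady there while recruiting discs still carry cells.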